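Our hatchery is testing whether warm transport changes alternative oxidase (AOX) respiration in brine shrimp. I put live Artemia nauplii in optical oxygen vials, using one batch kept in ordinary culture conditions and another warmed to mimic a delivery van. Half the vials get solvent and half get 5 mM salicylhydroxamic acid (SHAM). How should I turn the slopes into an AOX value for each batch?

Your reference batch consists of intact, unstressed animals receiving a high dose of SHAM alone. In that setting, SHAM or cyanide can push oxygen use to roughly two or three times normal. Stress can remove or invert the response, so solvent minus SHAM might manufacture a transport effect. Published experience is inconsistent, so look for the rise in your own nauplii.

Add potassium cyanide (KCN) and KCN plus SHAM groups at both temperatures. Pilot for the lowest SHAM dose giving maximal suppression under KCN, then run all four treatments with about ten vials each. Keep solvent, pH and exposure equal, and include shrimp-free blanks.

Your value is rate(KCN) − rate(KCN + SHAM), the apparent AOX capacity. Report what remains with both drugs as residual consumption, and test the drug-by-temperature interaction, allowing for biomass and date.

This value relies on SHAM being specific and does not tell you the flux in undrugged shrimp. Avoid percentages if either drug stimulates or their separate reductions add to well beyond 100%.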